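It is tempting to read low overlap between evolving populations as unrepeatable adaptation. But overlap is scored as shared mutated genes divided by all mutated genes. Brief mutations private to one population swell the denominator, lowering the score even when lasting changes are just as parallel.

Short strides in mice with a compressed spinal cord likewise suggest weakness. Yet the group that walks worse can swim faster, probably because its gait reflects guarding against pain. In both cases, the groups differ in a second trait that the score also registers.

Exercise.

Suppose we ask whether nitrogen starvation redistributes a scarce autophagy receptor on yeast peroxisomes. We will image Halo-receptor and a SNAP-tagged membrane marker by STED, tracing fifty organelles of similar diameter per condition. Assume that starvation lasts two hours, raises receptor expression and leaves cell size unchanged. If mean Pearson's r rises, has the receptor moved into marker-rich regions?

Solution. Expression changes between the groups, and it can influence r without any movement. Chance detections resemble the private mutations, adding variation that the other channel cannot share. Fed cells, like the pain-sensitive mice, would then score poorly for an unrelated reason. The rise may therefore reflect only a better-sampled receptor.

Transient mutations can be filtered out, but unlabelled molecules cannot be recovered afterwards, so change the measurement. A scarce protein may be visible in STED without providing a usable profile. Tag the marker with Halo, which outlabels SNAP, and trace it by STED. Record the receptor confocally as a GFP fusion, confirming adequate signal in fed cells. Claim redistribution only if the difference remains at comparable receptor intensity.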